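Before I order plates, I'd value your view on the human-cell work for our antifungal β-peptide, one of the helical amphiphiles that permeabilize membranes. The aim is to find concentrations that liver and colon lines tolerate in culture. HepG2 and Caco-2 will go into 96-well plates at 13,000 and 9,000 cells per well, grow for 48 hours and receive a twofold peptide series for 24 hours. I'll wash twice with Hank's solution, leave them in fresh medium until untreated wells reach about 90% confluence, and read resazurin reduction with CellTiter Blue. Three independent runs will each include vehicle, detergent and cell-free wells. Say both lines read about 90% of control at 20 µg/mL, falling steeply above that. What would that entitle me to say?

Resazurin reports the total reducing activity in a well, so I'd first ask whether it could be counting cells that are still metabolizing but will later die or stop dividing. That matters for agents such as DNA-damaging drugs, whose effects can take several divisions to appear. Your peptide permeabilizes membranes, though, which generally kills within minutes to hours, and a steep fall above a threshold fits that mechanism. You also expose for a full day, wash, and allow further growth before reading. By then, lysed cells contribute essentially nothing, and cells that stopped dividing would be falling behind the controls. I see no reason to expect enough hidden, delayed death to change the reading.

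The vehicle, detergent and cell-free wells define the scale, and three runs will show how reproducible it is, so I'd order the plates. You could say that HepG2 and Caco-2 tolerate 24 hours of peptide at up to about 20 µg/mL in your culture conditions, retaining roughly 90% of control viability by resazurin, with toxicity rising sharply above that.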